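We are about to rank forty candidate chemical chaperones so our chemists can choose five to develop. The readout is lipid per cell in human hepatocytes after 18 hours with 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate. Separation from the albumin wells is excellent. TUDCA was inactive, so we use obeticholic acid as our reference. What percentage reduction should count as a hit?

Your known chaperone is inactive at 200 µM palmitate, a load that can mask rescue seen at 0–50 µM. Any cutoff could therefore discard the compounds you want. Obeticholic acid acts through FXR and can work despite heavy loading, so it does not validate this assay for chaperones.

Before screening, compare 0, 50, 100 and 200 µM palmitate with your oleate unchanged. Include and omit thapsigargin at each concentration, both with and without 500 µM TUDCA given beforehand. Adopt the lowest concentration where thapsigargin reliably adds lipid, and confirm that TUDCA reverses some of it. Your cells and albumin ratio may shift that point.

Then put matched fatty-acid-only wells on every screening plate. Score candidates as (stressed − treated)/(stressed − fatty acids only), and set the cutoff from replicate variation. Scoring against albumin would penalize compounds for leaving fat that thapsigargin never caused. Reject candidates that reduce nuclear counts, and check that your finalists lower CHOP and spliced XBP1 around hour four.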